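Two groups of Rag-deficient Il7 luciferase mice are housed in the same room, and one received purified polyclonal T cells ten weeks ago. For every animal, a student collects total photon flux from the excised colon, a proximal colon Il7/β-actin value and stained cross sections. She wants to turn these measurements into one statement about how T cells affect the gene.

A hasty reading would equate less light with less expression per cell, and could get the direction wrong.

Let N producers each contain e Il7 transcripts and b reference transcripts, and let all other cells contribute B reference transcripts. If reporter activity follows e, then light L and normalized mRNA Q are:

L ≈ kNe, where k is a constant.

Q ≈ Ne ÷ (Nb + B).

When epithelium supplies most reference RNA, Q approaches e/b, and N cancels. With b stable, comparing recipients with controls gives:

Fold change in e ≈ fold change in L ÷ fold change in N ≈ fold change in Q.

T cells consume IL-7. This lowers N by reversing hyperplasia and apparently raises e by relieving IL-7 receptor-dependent repression. Whenever the fall in N outweighs the rise in e, light drops although Q can climb.

The student should estimate N from producers per crypt, calculate the quotient and compare its direction with Q. Colitis enlarges B and can spoil the approximation. Evidence across laboratories is mixed, so she must check these directions in her own animals.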